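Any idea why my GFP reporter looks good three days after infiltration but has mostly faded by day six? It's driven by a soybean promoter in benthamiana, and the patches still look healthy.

My best bet is RNA silencing of the GFP transcript. Without a suppressor, expression in benthamiana commonly peaks at two to four days and then fades while the tissue stays healthy.

1. If you aren't already using p19, co-infiltrate it at an OD600 of about 0.2, with the reporter at 0.3 to 0.5. This usually keeps expression going for a week or so.
2. If p19 is already in the mix, promoter activity may be falling. Promoters that respond to wounding or bacteria can be switched on by infiltration and then settle down. Try the promoter's normal inducer, if one is known.
3. Some decline also comes from the loss of unintegrated T-DNA, which can take a weak signal below detection. Young, well expanded leaves on plants four to five weeks old give you more signal to start with.

To tell these apart, put four patches on each of several leaves: your reporter and 35S-GFP, each with and without p19. Image on days three and six at identical settings. Rescue by p19 points to silencing. If yours still fades with p19 while 35S stays bright, suspect the promoter.

If you only need a readout of promoter activity, simply harvest on day three. For longer experiments, soybean hairy roots are a good fallback, provided the promoter is active in roots.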